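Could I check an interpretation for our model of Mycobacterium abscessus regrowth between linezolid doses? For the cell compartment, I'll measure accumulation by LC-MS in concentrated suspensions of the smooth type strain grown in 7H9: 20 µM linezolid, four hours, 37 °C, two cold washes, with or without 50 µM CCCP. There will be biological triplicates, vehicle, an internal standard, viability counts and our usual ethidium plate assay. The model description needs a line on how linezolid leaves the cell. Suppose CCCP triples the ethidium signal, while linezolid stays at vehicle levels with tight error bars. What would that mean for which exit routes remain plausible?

The tempting reading is that proton-driven pumps are excluded, leaving diffusion or ATP-driven transport. That depends on whether your linezolid measurement would have risen had such a pump been working.

Poor precision is not the obstacle, given tight replicates and an internal standard, and your viability counts should expose substantial killing. Nor does CCCP cleanly separate transporter families. Four hours of effective uncoupling should also drain ATP, so a flat result would give no particular support to an ABC transporter.

The ethidium response shows that CCCP acts under the conditions of the plate assay. However, CCCP is lipophilic, and a concentrated suspension of lipid-rich mycobacteria could lower its free concentration. Dense cells may also run short of oxygen, weakening efflux in the vehicle arm. Either would narrow the difference, so the control transfers only as far as the density and aeration match.

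The washes concern me most. Ethidium is charged, binds nucleic acids and is normally read without washing. Linezolid is small, essentially neutral and reversibly bound, so it can leave once the outside drug is removed. Cold and the mycobacterial envelope slow that loss, but may not prevent it over two spins. If the free pool escapes, both pellets could retain the same residue bound to ribosomes and envelope, giving excellent error bars even if their contents originally differed. An internal standard added at extraction cannot reveal that loss. Fast passive exchange that really does overwhelm pumping would produce the same result.

I would therefore keep passive diffusion, proton-driven efflux and ATP-driven efflux all plausible, and write: "Linezolid exit is represented as a lumped first-order process of unspecified mechanism; CCCP did not alter the drug retained after washing." Diffusion is my modest favourite on chemical grounds, but I am confident this result alone would not establish it. Only if you need to name a mechanism would I repeat the comparison, at the ethidium assay's density, spinning through silicone oil instead of washing.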